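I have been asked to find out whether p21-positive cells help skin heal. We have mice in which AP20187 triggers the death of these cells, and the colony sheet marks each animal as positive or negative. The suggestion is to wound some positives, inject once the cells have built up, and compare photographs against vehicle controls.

First I need to know what "positive" means. A single 2 mg/kg dose can delay closure in homozygotes yet do nothing detectable in heterozygotes, probably because one copy makes too little caspase. I will genotype with an assay that distinguishes the inserted locus from the empty one, then breed homozygotes for both drug and vehicle groups. Drug-treated wild types will reveal unrelated drug effects.

Waiting for the cells to accumulate would also work against me. Wound edges make p21 from stored mRNA in as little as 90 minutes, and by day 3 removing the cells may no longer matter. I will inject shortly before wounding and compare area, divided by day 0 area, over days 1–3.

Extra animals will provide 24-hour sections for p21 protein staining, with dermis and epidermis counted separately so that surviving keratinocytes cannot hide dermal loss.

The dosage evidence comes from one line and labs report mixed results, so those counts must decide whether killing works here. A heterozygote null without verified depletion would only tell me to repeat the regimen in homozygotes.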